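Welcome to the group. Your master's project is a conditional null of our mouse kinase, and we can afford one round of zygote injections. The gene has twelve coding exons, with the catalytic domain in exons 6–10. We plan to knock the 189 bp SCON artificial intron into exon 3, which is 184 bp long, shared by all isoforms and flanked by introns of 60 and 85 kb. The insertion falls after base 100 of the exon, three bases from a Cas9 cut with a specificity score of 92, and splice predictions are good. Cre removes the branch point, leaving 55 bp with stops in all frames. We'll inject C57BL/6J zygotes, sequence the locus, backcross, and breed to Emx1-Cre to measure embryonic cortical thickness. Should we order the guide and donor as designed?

Exon 3 is a sensible target, since it is shared by all isoforms and lies upstream of the catalytic domain, early enough for a premature stop to trigger nonsense-mediated decay. The guide raises little concern: a cut three bases from the insertion favors repair with the donor, and high specificity plus backcrossing limits off-target problems. Before Cre, the insertion creates exons of 100 and 84 bases, both ordinary sizes, so with good splice predictions normal expression is a reasonable expectation.

After Cre, however, the stops work only if the remaining 55 bases stay in the message. Removing the branch point disables the artificial intron's acceptor but leaves its donor. With flanking introns of 60 and 85 kb, splicing should depend on recognition across the exon, and there are two options. The spliceosome can use the original exon 3 donor, giving a 239 base exon containing the stops. Alternatively, it can keep using the artificial donor and join the first 100 bases directly to exon 4, though results on this kind of splicing differ between labs.

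That second route discards the stops along with the last 84 bases of exon 3. Skipping the whole 184 base exon would shift the frame and still give a null, but losing 84 removes exactly 28 amino acids. The message would escape decay and encode an intact catalytic domain. How often this would happen, and whether the shortened protein would work, are unknown. Still, sequencing the locus would not reveal it, and a normal cortex would be uninterpretable after the only injection round had been spent.

The design should therefore not be ordered as it stands. The frame arithmetic is certain, and although the escape is only a risk, it is cheap to remove now. Move the insertion so that neither exon fragment is a multiple of three, for example after base 98 or 101, leaving 86 or 83 downstream. Recheck the splice predictions and guide fit at the new junction, then order that version.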